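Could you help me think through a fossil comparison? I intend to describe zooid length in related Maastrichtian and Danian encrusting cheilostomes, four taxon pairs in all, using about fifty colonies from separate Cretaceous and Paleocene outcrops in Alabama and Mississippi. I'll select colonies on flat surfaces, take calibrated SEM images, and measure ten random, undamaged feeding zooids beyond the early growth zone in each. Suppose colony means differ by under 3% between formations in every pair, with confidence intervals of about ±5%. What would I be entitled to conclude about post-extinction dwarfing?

Zooid length is fixed by a calcified wall, so the first question is whether preparation could move the landmarks enough to conceal a real difference. Washing and brushing remove matrix but can chip margins, while acid cleaning would etch the calcite. Any conductive coating adds only tens of nanometres to zooids several hundred micrometres long, and drying and vacuum do not appreciably shrink fossil calcite. Mounting can introduce tilt, but even 10° shortens an image by only about 1.5%. Concealing a 15% reduction would require errors of tens of micrometres, consistently favouring one formation. That is unlikely with undamaged zooids, flat surfaces and calibrated images.

Environment could also mask a change, because cheilostome zooids tend to grow larger in cooler water. At very roughly 1 to 3% per degree, several degrees of Danian cooling could offset modest dwarfing. However, the cancellation would have to be close in all four pairs, and the observed sizes would still be unchanged.

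Sampling time sets a firmer limit. Outcrops average over long intervals and the boundary may include a hiatus, so a brief episode immediately after the extinction could go unrecorded.

The justified conclusion is that these four pairs show no detectable dwarfing of zooid length between the sampled Maastrichtian and Danian intervals. If the ±5% intervals describe the differences, reductions greater than about 8% are excluded in every pair, although a few percent remains possible. This is informative evidence against substantial, sustained zooid dwarfing in these taxa, without extending to colony size or unsampled intervals.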